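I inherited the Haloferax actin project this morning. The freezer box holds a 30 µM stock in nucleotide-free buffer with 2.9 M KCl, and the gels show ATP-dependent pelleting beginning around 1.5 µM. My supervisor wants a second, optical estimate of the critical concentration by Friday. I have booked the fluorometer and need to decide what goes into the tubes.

A rushed titration could have me declaring good protein dead. Haloarchaeal actin that sediments may give no right-angle scattering above buffer, however patiently I wait. Crowding can make it visible, probably by gathering short filaments into bundles, although that explanation is untested.

My first job is therefore to compare 8 µM protein plus 3 mM MgATP in plain buffer and in 17.6% PEG 8000. Each condition needs an ADP partner and a blank. That percentage rests on a single protein, so I will tune it until only ATP scatters clearly, or drop PEG if it proves unnecessary. I must hold final KCl constant and watch for salt crystals.

Then I will leave tubes spanning 0.25 to 8 µM, several below 1.5, at 37 °C for three hours. I will measure at 315 nm and 90°, revisiting a few to see that they have leveled off. Blank-corrected intensity against total protein C goes into I = b + m·max(0, C − Cc). The breakpoint Cc should fall near the pelleting estimate, but PEG can move it, so Friday's report will list both as apparent values.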